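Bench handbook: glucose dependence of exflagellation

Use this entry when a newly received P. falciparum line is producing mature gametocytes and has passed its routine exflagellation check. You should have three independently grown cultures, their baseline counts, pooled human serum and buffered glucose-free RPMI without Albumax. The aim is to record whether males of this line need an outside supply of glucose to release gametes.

People usually keep 10% serum, which supplies saturating glucose, or drop serum altogether, which makes even glucose-fed cells respond inconsistently. Follow these steps instead.

1. **Put 0.1% serum in all wash and activation media.** This trace should keep exflagellation dependable while contributing about 5 µM glucose, far short of the roughly 100 µM needed for a half-maximal response.
2. Add 2 g/L glucose to half the batch, so that the arms differ only in sugar.
3. Wash three times in matching medium at 37°C to dilute old glucose. Be quick and consistent, because starved cells lose ATP.
4. Induce with 100 µM xanthurenic acid at room temperature and count at 20 minutes. Score only exflagellation centres, because arrested males still become round.
5. Express counts against the same culture in glucose plus 10% serum, since cultures differ in yield.
6. Titrate serum from 10% to zero in both arms for all three cultures, because 0.1% is supported in only one strain. Accept a level giving consistently full counts with glucose and none without.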